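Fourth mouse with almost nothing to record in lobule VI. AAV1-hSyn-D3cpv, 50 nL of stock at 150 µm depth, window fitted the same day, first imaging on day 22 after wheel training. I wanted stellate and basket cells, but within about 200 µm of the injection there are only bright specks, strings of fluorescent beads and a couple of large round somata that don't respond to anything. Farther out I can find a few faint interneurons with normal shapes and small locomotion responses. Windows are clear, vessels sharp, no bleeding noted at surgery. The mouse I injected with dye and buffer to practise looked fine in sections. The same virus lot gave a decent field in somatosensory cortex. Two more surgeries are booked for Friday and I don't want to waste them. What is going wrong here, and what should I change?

This is most likely overexpression toxicity, and day 22 is too late. With undiluted hSyn-D3cpv, these interneurons can be bright by days 3 to 4 and deteriorating by about day 6. Beaded processes and swollen, silent somata in the core, with healthier cells farther out, fit a dose gradient. Your clean practice injection argues against mechanical damage, and tolerance in cortex doesn't guarantee it here.

Start handling and wheel familiarization now. On Friday, give one mouse stock and, if your protocol allows, 15% mannitol (30 mL/kg intraperitoneally, 15 minutes before the virus), which may roughly double the usable period. Finish recording by day 10, or day 5 without mannitol. For the other, dilute 1:10 in sterile PBS, aiming for roughly 10¹² vg/mL. Keep 50 nL per site, delivered slowly at two or three sites at least 500 µm apart.

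Timing may differ in your preparation, so take stacks every two days from day 3, once they have recovered. Schedule future recordings to end two to three days before beading begins.

Meanwhile, section an affected mouse and stain for parvalbumin and Iba1 to confirm cell loss and inflammation. If damage persists, try 1:30 or a fresh preparation.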